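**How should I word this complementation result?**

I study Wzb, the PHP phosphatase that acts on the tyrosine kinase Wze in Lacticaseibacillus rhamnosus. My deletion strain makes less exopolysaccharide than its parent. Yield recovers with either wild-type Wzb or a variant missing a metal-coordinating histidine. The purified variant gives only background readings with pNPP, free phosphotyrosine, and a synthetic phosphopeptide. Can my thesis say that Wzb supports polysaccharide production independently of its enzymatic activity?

**Best answer**

So far, you can say that the histidine is dispensable for production. The stronger claim requires a mutant that cannot dephosphorylate Wze.

A PHP histidine mutant can look dead on all three of your substrates yet match wild type on its kinase in an endpoint assay. Protein contacts might compensate for the damaged site, or a slow enzyme might have time to finish. The evidence is narrow and does not show how common this is or whether it holds in cells, so test your own protein.

1. Make several variants, including an alanine substitution of the catalytic arginine in motif III. That is your best candidate for complete inactivity, though it also needs checking.
2. Purify autophosphorylated Wze from E. coli, supplying its activating partner if needed.
3. Mix 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride. Incubate for two hours at 37°C alongside wild-type, no-enzyme, and EDTA controls. Optimize pH and metal with wild type, which may barely work at pH 7.
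4. Blot for phosphotyrosine and total Wze. Calculate fraction remaining = (phosphotyrosine/Wze with enzyme) ÷ (phosphotyrosine/Wze without enzyme).
5. Accept a variant as inactive only if this stays near one after long incubation. This is the deciding step. To compare rates among active variants, use less enzyme and shorter times.
6. Complement the deletion with wild type and the validated variant. Check abundance, folding, and cellular Wze phosphorylation as well as yield.

If the validated variant fails to restore yield, production probably requires catalysis. If yield recovers while Wze remains hyperphosphorylated, you have support for your proposed sentence.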